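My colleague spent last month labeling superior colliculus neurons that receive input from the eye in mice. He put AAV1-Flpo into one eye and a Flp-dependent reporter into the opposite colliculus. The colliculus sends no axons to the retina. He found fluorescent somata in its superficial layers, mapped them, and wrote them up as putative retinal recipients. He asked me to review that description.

The description is sound. Ambiguity arises when the target projects back to the injection site, because AAV1 also travels retrogradely. Between rat external pallidum and striatum, for example, labeling appears mostly anterograde, but showing that requires comparing the cells' distribution with terminal and retrograde tracer patterns. Here, no collicular axons reach the eye to collect virus, so that comparison is unnecessary. He should go ahead with his map. Transsynaptic labeling performs unevenly across laboratories, so the usual check that his reporter stays dark without Flpo still applies.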